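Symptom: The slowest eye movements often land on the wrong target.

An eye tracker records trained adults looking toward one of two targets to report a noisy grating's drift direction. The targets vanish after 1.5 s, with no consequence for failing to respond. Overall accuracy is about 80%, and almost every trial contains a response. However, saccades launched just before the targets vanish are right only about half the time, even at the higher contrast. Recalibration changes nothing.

Likely cause: Observers have learned the time limit and settle for ever less evidence as it nears. No penalty is needed. Their final saccades are nearly guesses at either contrast, so the above-chance plateau expected from a constant decision threshold never appears.

Action: Keep these trials. Fit accuracy against latency with a rising-then-falling piecewise logistic curve and read it at 1.5 s, since the slowest bin overstates the endpoint. Evidence varies across labs and may not transfer to your setup, so verify that a large, gradual fall to roughly chance accompanies very few omissions.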